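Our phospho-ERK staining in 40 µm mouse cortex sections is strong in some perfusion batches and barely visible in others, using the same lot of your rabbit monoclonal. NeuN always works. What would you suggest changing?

I would standardize the perfusion first. ERK is dephosphorylated within minutes of circulation stopping, whereas NeuN tolerates delays. Limit the flush to 20 to 30 seconds, follow immediately with fresh, cold 4% paraformaldehyde, and keep postfixation constant, such as overnight at 4°C. Adding 10 mM sodium fluoride and 1 mM activated orthovanadate to the flush can help.

Also match handling, anesthetic and time to perfusion, since these change real ERK activity.

For existing sections, try methanol for 10 minutes at −20°C and primary for 48 hours at 4°C, then citrate retrieval or tyramide amplification if needed. None will restore lost phosphate.

Before using more animals, stain strong and weak batches together. If the difference persists, it lies in the tissue. If it disappears, look at your staining runs.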